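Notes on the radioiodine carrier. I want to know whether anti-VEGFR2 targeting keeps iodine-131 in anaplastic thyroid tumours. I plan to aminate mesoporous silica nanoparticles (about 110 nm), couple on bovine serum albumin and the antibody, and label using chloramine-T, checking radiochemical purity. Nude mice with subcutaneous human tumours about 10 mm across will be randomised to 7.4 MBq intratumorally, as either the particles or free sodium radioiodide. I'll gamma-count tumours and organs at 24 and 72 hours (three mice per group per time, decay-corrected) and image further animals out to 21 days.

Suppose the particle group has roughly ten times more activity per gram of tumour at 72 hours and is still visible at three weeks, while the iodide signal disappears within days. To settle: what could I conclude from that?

Your two groups differ in much more than the antibody. Free iodide diffuses into blood quickly, and anaplastic thyroid tumours generally have little sodium-iodide symporter to hold it. A 110 nm particle barely moves through tumour matrix, leftover amines can make it stickier, and macrophages can engulf it in place. That could easily give a tenfold difference and a signal at three weeks without any receptor binding.

The labelling adds a second ambiguity. Chloramine-T iodinates albumin as well as antibody, and its oxidation can weaken binding. Brief exposure often leaves antibodies usable, but even an inactive one would pass your purity check and remain in the tumour on its particle.

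You could conclude that particle-bound iodine-131 stays longer than free iodide after intratumoral injection, but you couldn't credit VEGFR2 targeting. I'd expect untargeted particles to reproduce much of the retention. Add albumin-coated particles carrying an isotype antibody, matched for size, charge, labelling and injection volume. Also confirm that the labelled particles bind VEGFR2, including the mouse receptor if you intend to target the vessels, which come from the host. Retention above the isotype control, ideally reduced by excess unlabelled antibody, would be your evidence for targeting.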